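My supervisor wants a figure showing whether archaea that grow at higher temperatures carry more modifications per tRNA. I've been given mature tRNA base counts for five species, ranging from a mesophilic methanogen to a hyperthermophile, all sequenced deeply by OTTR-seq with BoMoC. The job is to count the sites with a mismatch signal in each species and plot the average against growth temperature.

The slope depends on what I count. Hotter species tend to have more GC-rich tRNAs, and unmodified G/C sites often top 5% mismatch and pass significance tests, so one shared 5% threshold could manufacture a trend. I'll count G/C only above 10% and A/U above 5%, each with adjusted p < 0.05 against that base's upper-quartile rate within the species. Significant sites falling short get plotted separately as moderate-confidence. Because these thresholds are empirical, I'll inspect each species' background by base before fitting anything.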